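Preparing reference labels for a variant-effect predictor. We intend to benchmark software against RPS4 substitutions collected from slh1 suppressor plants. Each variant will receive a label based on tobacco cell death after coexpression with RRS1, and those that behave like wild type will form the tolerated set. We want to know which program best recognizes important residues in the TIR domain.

1. Withhold the tolerated label until a TIR variant has been tested in two formats. A38V and L101F kill in the full-length pair but not as isolated domains, so one assay could penalize a program for flagging them.
2. Alongside coexpression, infiltrate each variant alone as GFP-tagged residues 1–250, with a wild-type fragment for reference.
3. Blot on day two to exclude low abundance, and score on day three.
4. Label well-expressed, fragment-only failures "isolated-domain autoactivity lost", since damage to the intact receptor is unproven. Exclude them from the tolerated set.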